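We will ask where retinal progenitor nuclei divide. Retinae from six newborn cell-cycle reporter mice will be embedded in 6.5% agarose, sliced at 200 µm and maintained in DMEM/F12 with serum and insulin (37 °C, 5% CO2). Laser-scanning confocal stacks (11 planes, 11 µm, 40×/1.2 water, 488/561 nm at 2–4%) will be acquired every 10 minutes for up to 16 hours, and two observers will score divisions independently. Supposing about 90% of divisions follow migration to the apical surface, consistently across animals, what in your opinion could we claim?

The design suits the question, because following individual nuclei shows both where they divide and how they got there. Nuclear migration unfolds over tens of minutes to hours, and mitosis takes roughly an hour, so ten-minute intervals should capture the sequence. Six animals provide biological replication, and independent scoring limits subjective calls.

With a recording this long, it is natural to ask whether the lasers could be killing the tissue. Sixteen hours amounts to about 97 stacks, or a little over a thousand scans of the field. Percentage settings do not specify the power at the sample, but 2–4% at these wavelengths, with dark intervals between stacks, is a modest regime for live imaging. More decisively, the events being scored require functioning cells. Serious light damage typically stalls migration, blocks entry into mitosis and produces condensed or fragmented nuclei. It would therefore reduce the number of divisions recorded, but it would not plausibly make nuclei travel in an orderly way to one surface and divide there, in animal after animal. To change the conclusion, it would have to selectively eliminate a large population of non-apical divisions while sparing apical ones, and nothing here suggests that. Apical mitosis is also the established arrangement in retinal neuroepithelium that has never been imaged. Phototoxicity is therefore not a credible explanation for this result.

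Report the number of divisions and the apical percentage for each mouse, together with the agreement between observers, and describe where the remaining divisions occurred.

You could claim that, in newborn mouse retinal slices, progenitor nuclei predominantly migrate to the apical surface before dividing, with about 90% of observed divisions following this pattern of interkinetic nuclear migration.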